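Dear student,

Seeing few glowing cells after labelling deep-sea microbes for protein synthesis, you might decide that most were idle. But if they were embedded in agarose before labelling, faint cells may be hidden by background, possibly from dye held in the gel. A material meant just to keep things in place can contribute signal of its own.

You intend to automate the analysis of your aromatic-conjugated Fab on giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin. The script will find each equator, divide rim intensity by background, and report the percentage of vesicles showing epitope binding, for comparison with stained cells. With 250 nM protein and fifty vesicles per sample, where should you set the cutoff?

Your lipid holds the peptide as the agarose holds the microbes, and it too may collect the label. A low cutoff would then count sticking as recognition, while a high one would discard weak, real binding.

Aromatic conjugates can bind these bare membranes with no epitope at all, and cholesterol promotes it. Antigen-negative cells largely escape, probably through their glycocalyx. You can't postpone the membrane as one can the embedding, so shield it before choosing any threshold. Titrate DSPE-PEG2000 from 0 to 5 mol% in peptide-free vesicles until the conjugate reads like unmodified Fab, with a ratio near 1. Expect to need about 3 mol%. Set your cutoff just above the spread of those coated blanks, and verify that alanine-mutant vesicles fall below it.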